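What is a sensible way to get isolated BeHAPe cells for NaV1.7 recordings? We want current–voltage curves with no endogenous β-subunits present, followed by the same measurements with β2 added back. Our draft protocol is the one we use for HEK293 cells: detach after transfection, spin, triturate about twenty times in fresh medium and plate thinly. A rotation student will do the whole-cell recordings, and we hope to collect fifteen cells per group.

**Best answer:** Each of those curves comes from a single cell whose membrane has sealed tightly against glass, so your data depend on how that membrane survives replating. Your draft would leave BeHAPe cells blebbed and unusable. Fresh medium triggers this, and in conditioned medium they keep a smooth surface.

Begin well over a week before recording. Let BeHAPe cells reach confluence in a 100 mm dish of IMDM plus 10% fetal calf serum, and keep them going for seven more days. Harvest the medium through a 0.22 µm filter and hold it at 4 °C. Every wash, resuspension and replating should use it.

The remaining details can vary, but this sequence works. Detach diploid cells with Versene 24 hours after transfection, wash and resuspend them, and immediately run them through 10 µm nylon mesh. Replace your twenty strokes with a few soft ones, since shear is more likely than not a further trigger. Plate single cells in 35 mm dishes and patch 12–24 hours afterwards. Have the student check membranes first and work through one dish at a time, allowing about half an hour in the bath.

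Fresh medium could lack something protective or contain something the cells tolerate badly, and neither account has the edge. As for the line's sensitivity, it could reflect the missing β/MPZ proteins or an accidental change elsewhere during engineering. The accident is the better bet, as blebbing can continue after subunits are restored. Your β2 group therefore needs the same care.

Should blebs remain, divide one culture between normal trituration and the gentle mesh routine, both in conditioned medium. Score them blind and count gigaohm seals the following day, and change stock or line if both bleb heavily.

Throughput stays low at best, so give the student several weeks and set up the conditioning dish today.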